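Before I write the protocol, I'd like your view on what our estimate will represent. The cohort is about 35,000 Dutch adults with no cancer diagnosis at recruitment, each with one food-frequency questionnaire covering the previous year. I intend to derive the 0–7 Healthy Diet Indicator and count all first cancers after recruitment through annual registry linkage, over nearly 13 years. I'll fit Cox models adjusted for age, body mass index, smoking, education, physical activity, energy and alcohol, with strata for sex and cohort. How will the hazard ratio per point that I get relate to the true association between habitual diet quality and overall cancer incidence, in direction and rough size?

My first thought is whether undiagnosed cancers had already changed some people's eating. That would mainly involve diagnoses in the first year or two, roughly a tenth of your cases over 13 years. Only a minority of those would have had symptoms affecting the previous year's diet, and their scores could have moved either way. That leaves perhaps a percent or two of cases slightly misclassified, too few to shift the estimate appreciably.

What sets the size is how well one questionnaire captures habitual diet. Reporting error, cut-offs for each component and changes over time all blur the score, largely independently of later diagnosis. As a rough estimate, you might retain half of the true log hazard ratio. Your adjustments cover the main confounders, though any leftover smoking effect would lean slightly towards apparent protection.

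So expect a hazard ratio in the same direction as any real association, but closer to 1. A true 0.90 per point would appear as roughly 0.95, and a true null as about 1.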